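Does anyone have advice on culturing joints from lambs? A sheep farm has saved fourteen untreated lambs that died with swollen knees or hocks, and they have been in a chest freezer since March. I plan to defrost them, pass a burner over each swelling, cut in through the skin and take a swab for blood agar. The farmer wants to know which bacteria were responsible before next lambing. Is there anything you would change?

Best answer: Put 70% alcohol on the cleaned skin before you flame it. Let it evaporate, move the bottle away, flame for 2–4 seconds, and cut with a fresh sterile blade. Brief heat can miss bacteria sheltered in wool and creases, which then obscure the pathogen. Plenty of contamination will remain, so begin each lamb with a normal-looking opposite joint, and be wary of organisms equally common in those controls. Alcohol may roughly halve mixed cultures, but the evidence is limited and comes from piglets, so count your own mixed plates.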